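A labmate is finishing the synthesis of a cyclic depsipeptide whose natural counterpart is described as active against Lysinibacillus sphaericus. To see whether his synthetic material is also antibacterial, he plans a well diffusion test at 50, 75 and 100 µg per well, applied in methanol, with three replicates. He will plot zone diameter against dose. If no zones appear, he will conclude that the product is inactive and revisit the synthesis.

All three doses are high, and they span only a factor of two. Against this species, one cyclic depsipeptide makes its widest zone at roughly 5 µg and none at 50 µg. Nobody has established the cause or how many compounds share the behavior, but his layout could make a successful synthesis look like a failure.

He should dilute one stock across 0.05, 0.5, 5, 50 and 100 µg per well, holding the volume at 50 µL of methanol in 7 mm wells. He should keep the triplicates, add methanol alone, and list both concentrations and masses. His own best dose has to come from these plates.

If a weaker solution beats a stronger one, he should test intermediate amounts to bracket the activity at both ends. Running the blank heavy loads and an active dilution together on one plate will exclude spoiled stock and an unresponsive lawn. He should then state the lowest active, best and highest active doses, and fit no rising curve across the drop. Otherwise, the usual reading applies within the doses tested.

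He should leave the synthesis alone until he has read the whole series.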